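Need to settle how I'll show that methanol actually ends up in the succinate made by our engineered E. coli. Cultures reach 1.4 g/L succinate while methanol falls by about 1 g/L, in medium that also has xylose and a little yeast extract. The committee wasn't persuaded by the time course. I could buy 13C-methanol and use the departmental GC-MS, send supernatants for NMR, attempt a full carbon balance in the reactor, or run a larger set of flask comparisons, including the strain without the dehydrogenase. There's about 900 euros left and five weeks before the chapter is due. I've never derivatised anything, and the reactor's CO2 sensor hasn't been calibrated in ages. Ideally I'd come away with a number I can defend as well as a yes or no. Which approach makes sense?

Buy the 13C-methanol and use the GC-MS. It shows directly that methanol carbon reaches succinate, which neither a carbon balance nor flask comparisons can. A few grams should fit your budget, but order now.

- Grow 5 to 10 mL cultures in triplicate under your usual conditions: the producer with labelled methanol, the producer with unlabelled methanol, and the dehydrogenase-free strain with label.
- Dry 20 to 50 µL of supernatant completely, since water ruins derivatisation. Add 50 µL each of dry pyridine and MTBSTFA, and heat at 60 to 70°C for an hour.
- Measure m/z 289 to 293, which covers the fragment retaining all four succinate carbons, and correct for natural isotopes with IsoCor.

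Report mean 13C enrichment, adjusted for tracer purity, as the percentage of succinate carbon derived from methanol. A few percent is measurable, and unlabelled xylose and yeast extract don't invalidate it.

Your committee may ask whether the label arrived as refixed CO2. Add a labelled set with excess unlabelled bicarbonate: enrichment that persists, especially in multiply labelled succinate, supports direct assimilation.

Practise on succinate standards with the GC-MS operator in week one, culture in week two and measure in week three, leaving time for a repeat and writing. Freeze spare supernatant for NMR, your fallback if derivatisation gives trouble.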